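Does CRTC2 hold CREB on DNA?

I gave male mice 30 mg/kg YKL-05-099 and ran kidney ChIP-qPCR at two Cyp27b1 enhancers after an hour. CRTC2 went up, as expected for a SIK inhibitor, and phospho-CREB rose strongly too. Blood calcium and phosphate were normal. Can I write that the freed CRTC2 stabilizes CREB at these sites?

Best answer: Not yet. That drug can raise parathyroid hormone (PTH) despite normal calcium and phosphate, and PTH could explain your whole phospho-CREB signal. Results differ between labs, so measure PTH yourself from 30 minutes to 24 hours, especially at one and three hours.

Then repeat with SK-124, a structurally unrelated inhibitor that can recruit CRTC2 without raising PTH. If CRTC2 arrives but phospho-CREB increases only with the PTH-raising drug, secondary hormone signaling is likelier than stabilization. Confirm by blocking the PTH receptor.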